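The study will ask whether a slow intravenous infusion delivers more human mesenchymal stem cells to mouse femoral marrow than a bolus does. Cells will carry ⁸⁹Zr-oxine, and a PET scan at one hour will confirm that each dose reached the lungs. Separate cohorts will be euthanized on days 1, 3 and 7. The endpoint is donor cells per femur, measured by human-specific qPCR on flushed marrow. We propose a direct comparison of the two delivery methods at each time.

The direct comparison is appropriate. Bone measurements in mice given ⁸⁹Zr-oxine-labeled cells go wrong when radioactivity stands in for cell number, because metal released from the cells travels through the blood and accumulates in the skeleton. An endpoint based on femoral PET would therefore call for deferoxamine throughout imaging and an unchelated comparison group.

Here, the femoral endpoint is human DNA. Zirconium deposited in a femur adds no donor DNA to the sample, so qPCR needs no chelator. The only scan checks arrival in the lungs, for which unchelated imaging is adequate.

We will prepare a standard curve from known numbers of donor cells mixed into mouse marrow, with marrow from uninjected mice as the negative control. Each result will be converted to donor cells per femur, allowing for the fraction of extract assayed, and divided by the number injected. The mouse will be the unit of analysis.

No animals will receive deferoxamine. We will report the difference between infusion and bolus on each day, with its confidence interval, and choose the delivery method from those counts.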